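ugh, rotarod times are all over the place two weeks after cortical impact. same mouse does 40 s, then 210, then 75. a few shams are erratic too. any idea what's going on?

Since shams are erratic too, I'd suspect the task before the injury. Film a session and note how each trial ends, then check these in order:

1. They may be clinging, jumping or turning. Riding the rod inflates times, while jumping cuts them short. Stop the clock at the first full passive rotation, and use a fixed rule for repeats, such as one retry for falls within five seconds.
2. They may be undertrained, especially if scores climb across days. Give all groups three days of equal practice, and train the next cohort to a plateau before surgery.
3. Conditions may vary. If bad trials cluster by lane, handler or time, check for a slippery rod or faulty sensor. Dry the rod after cleaning, allow 30 minutes of room acclimation, and start accelerating only once everyone faces forward.
4. They may be tiring, if later trials are consistently worse. Rest them for at least 15 minutes between runs.

For the next session, use 4 to 40 rpm over five minutes and average three trials per mouse, scored blind. Keep the old data separate if you change the rules.

If shams settle but injured mice don't, some of that variability may be real. Rotarod deficits often fade by two weeks anyway, so beam or grid foot faults are a good fallback.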